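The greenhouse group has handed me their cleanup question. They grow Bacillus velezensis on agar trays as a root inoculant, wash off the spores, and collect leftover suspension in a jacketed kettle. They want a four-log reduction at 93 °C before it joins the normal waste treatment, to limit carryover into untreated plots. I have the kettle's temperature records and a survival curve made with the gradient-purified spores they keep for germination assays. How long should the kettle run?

A spore survival curve reflects how the spores were cleaned as well as which strain they are. Crude Bacillus spores tend to last longer in hot water than purified ones from the same harvest, and growth on agar widens the gap. Core water, calcium dipicolinate and germination can all miss this. The curve I was given may therefore flatter the kettle, and my main task is to get one for the real leftovers.

First, I'll collect representative suspension and note its history, including growth format, washing, sonication and any earlier heating.

Next, I'll describe its purity. Microscopy will reveal debris, aggregates, vegetative cells and germinated spores. I'll also adjust a sample to an OD600 of 50, spin it, and estimate protein in the liquid at 280 nm. The approximate guides are 0.3–0.8 mg/mL when crude, 0.1–0.2 when repeatedly washed and under 0.01 after a gradient. None of these converts into minutes.

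Because the evidence is slim and comes from other species, I'll check the effect by purifying half of each of two separate harvests. Both halves will have the same spore count, refrigeration and preheating. I won't assume that breaking up clumps makes them equivalent, as the cause of the protection is unproven.

Then I'll sample during heating at 93 °C in the liquid the group uses and graph log10(survivors/initial count) against time. The crossing at −4 gives my exposure. If the line is straight all the way there, I can equally take D = −1/slope and multiply by four.

The kettle setting will be the longest relevant exposure plus the lag for a full load and some room for differences between batches.

Finally, I'll test that same material at the kettle's coldest location, starting with enough spores to see a ten-thousandfold drop. If the group changes its washing routine, I'll measure again.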